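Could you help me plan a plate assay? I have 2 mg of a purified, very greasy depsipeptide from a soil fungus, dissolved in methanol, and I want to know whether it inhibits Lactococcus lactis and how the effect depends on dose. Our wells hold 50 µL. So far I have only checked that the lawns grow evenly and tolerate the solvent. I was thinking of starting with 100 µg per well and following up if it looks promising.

Most people would start with that heavy load, but a blank would leave your question unanswered. A hydrophobic peptide's zone can disappear at ten times its best dose, although limited solubility predicts only a plateau.

Start instead with 0.05, 0.5, 5, 50 and 100 µg, each in 50 µL, plus methanol alone. Note the concentrations as well. Then fill in twofold steps around the best dose and across the upper boundary of activity, leaving room for your widest pilot zone plus a margin.

Rerun any empty high-dose result next to an inhibitory dilution of that stock. Clearing around just the dilution shows that both the peptide and the lawn are working.

Graph everything, zeros included, and state where activity begins, peaks and ends. Use the standard log-dose fit only if the zones climb steadily.

This loss of activity is sparsely documented and unexplained, so your compound may not show it. If it does, checking for precipitate and reading a complete broth dilution series may offer clues.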